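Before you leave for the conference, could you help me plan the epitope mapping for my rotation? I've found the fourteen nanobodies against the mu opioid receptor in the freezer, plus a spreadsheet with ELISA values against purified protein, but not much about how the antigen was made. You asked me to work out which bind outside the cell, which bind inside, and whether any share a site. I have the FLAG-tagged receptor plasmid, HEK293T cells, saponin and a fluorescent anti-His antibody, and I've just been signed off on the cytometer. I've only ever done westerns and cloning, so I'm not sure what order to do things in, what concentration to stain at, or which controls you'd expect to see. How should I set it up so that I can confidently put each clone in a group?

I'd stain intact and permeabilised cells side by side first, then run competition within each group. Check beforehand that the nanobodies are His-tagged and the FLAG is N-terminal, and therefore outside. Also ask which ligands were used to make the antigen, even if they were washed out.

1. Transfect receptor and empty vector, and harvest 24 to 48 hours later with EDTA, since trypsin can clip the receptor. Use about 200,000 cells per well.

2. For intact cells, stain with 100 nM and 1 µM nanobody in PBS with 0.5% BSA for an hour on ice. Wash twice, add anti-His for 30 minutes, wash again and include a viability dye, because dead cells expose inside epitopes.

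3. Some outside binders may need a particular drug in the pocket, so include intact wells with the exact purification ligand, DAMGO and two dissimilar antagonists, such as naloxone and CTAP. Preincubate at 10 µM for 30 minutes on ice, then keep 5 µM present through staining, washes and acquisition.

4. In parallel, fix cells in 2% paraformaldehyde for 15 minutes and stain with 0.1% saponin in every incubation and wash, as permeabilisation is reversible. Include fixed cells without saponin to reveal epitope damage.

5. In each condition, include empty vector cells, anti-His alone, an irrelevant nanobody and anti-FLAG for expression. An antibody against a cytoplasmic protein confirms permeabilisation.

6. Call clones that stain intact cells in any condition extracellular, and those needing saponin provisionally intracellular, since they could also recognise immature receptor in the ER. Competition with a known intracellular binder such as Nb39 would strengthen that call.

7. Retest negatives on permeabilised cells with 10 µM DAMGO or naloxone throughout, added before fixation, because inside binders can need one receptor conformation. Leave remaining negatives unassigned, as they may need an untested ligand or detergent, or bind a purification tag or fusion partner.

8. For competition, label each binder directly with an NHS dye, since anti-His can't distinguish them, and titrate it. Preincubate cells for 30 minutes with a 50-fold excess of unlabelled competitor, then add the labelled clone near its half-maximal concentration. Test both directions under ligand conditions where both clones bind, with self-competition as the positive control.

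Mutual blocking above about 70% across three transfections puts clones in one bin, although it can reflect incompatible conformations as well as overlap. If labelling kills binding, use BLI with purified receptor. Sequence all fourteen early, because near-identical CDR3s usually share a site and will shrink your grid.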